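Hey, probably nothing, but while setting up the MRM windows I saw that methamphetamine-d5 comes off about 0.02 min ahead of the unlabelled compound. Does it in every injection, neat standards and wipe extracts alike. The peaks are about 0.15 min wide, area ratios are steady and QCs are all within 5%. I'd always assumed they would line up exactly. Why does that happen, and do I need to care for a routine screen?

That's a normal deuterium isotope effect, and you don't need to change anything for a routine screen. Bonds from carbon to deuterium are effectively slightly shorter and less polarisable than those to hydrogen, so the labelled molecule interacts a little less with a reversed-phase column and elutes just ahead. The shift tends to grow with the number of deuteriums.

It only matters when the two separate enough to experience different ion suppression. Yours are about a second apart on peaks nine seconds wide, so they largely overlap, and the steady ratios and QCs within 5% suggest the internal standard is doing its job.

Give each compound its own expected retention time, and use a shared MRM window of around 0.5 min either side to allow for drift. Note the offset in the method so a reviewer doesn't query it. I'd only revisit it if a particularly dirty wipe showed a sharp drop in d5 area, in which case dilute and reinject that extract.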